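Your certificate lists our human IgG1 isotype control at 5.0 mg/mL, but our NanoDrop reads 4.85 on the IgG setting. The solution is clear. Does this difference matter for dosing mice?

No, that difference won't matter. Your reading is 3% below the certificate value, which is within ordinary variation between instruments. A 100 µg dose calculated from 5.0 mg/mL would be 97 µg by your measurement, a smaller difference than you get from mouse weight or injection technique.

I'd use 5.0 mg/mL throughout the study and record your reading with the lot number. If you dose your test antibody by its NanoDrop value, using 4.85 is equally reasonable, since both are then measured the same way.

For a 100 µg dose, use 20 µL of stock plus 180 µL of sterile, endotoxin-free PBS per mouse. Make one mix for the group, with 10 to 20% extra for syringe losses.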